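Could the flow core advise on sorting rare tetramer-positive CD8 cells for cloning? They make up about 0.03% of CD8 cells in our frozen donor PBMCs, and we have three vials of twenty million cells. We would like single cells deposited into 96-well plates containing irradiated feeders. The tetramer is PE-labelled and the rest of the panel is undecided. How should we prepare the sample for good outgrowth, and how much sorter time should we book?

Book two hours, including setup, for one vial enriched for CD8 cells. That should contain roughly 500 to 1,000 targets after thawing, enough for three or so plates after losses, leaving two vials in reserve. Without enrichment, allow three hours.

Thaw with DNase, rest overnight and enrich by negative selection. Treat with 50 nM dasatinib for 30 minutes at 37°C to improve staining, then add titrated tetramer, spun first to remove aggregates. Follow with CD8 APC, a near-infrared viability dye and a BV421 dump channel (CD4, CD14, CD19). Wash well, since dasatinib blocks activation, and bring filtered cells at about five million per ml in azide-free PBS with 2% serum. Include compensation controls and an irrelevant tetramer control.

We would use a 100 μm nozzle in single-cell mode. Prepare round-bottom plates with 100,000 irradiated allogeneic PBMCs per well, ideally pooled from three donors, in medium with 10% human serum, 1 μg/ml PHA-L and 100 to 300 IU/ml IL-2. Feed twice weekly from day 7. Outgrowth of 10 to 30% after two to three weeks is reasonable, and clones should be retested with tetramer.

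Have us sort leftover positives into one well as a backup line. If the population is indistinct, expand a second vial with peptide and IL-2 for 10 to 14 days before sorting, accepting some repertoire bias.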